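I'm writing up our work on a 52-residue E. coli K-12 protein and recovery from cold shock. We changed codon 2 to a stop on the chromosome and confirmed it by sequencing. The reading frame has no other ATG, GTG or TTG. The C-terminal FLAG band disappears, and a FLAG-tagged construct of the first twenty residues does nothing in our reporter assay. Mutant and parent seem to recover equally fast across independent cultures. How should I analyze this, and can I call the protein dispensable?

You can treat this strain as a null and analyze recovery in the standard way. Blots and tagged fragments become misleading when a stop lies far enough into a gene to leave a peptide, perhaps twenty residues long, that could work until a tag is attached. Your stop comes directly after the initiator, and there are no downstream starts to supply a shorter protein. The strain never makes the twenty-residue piece, so your argument does not depend on that construct.

Here is the plan.

1. Choose one recovery measure, such as the time needed to double optical density after the shock, and apply it to every curve.
2. Average technical replicates so that each independent culture contributes one value.
3. Estimate the difference between mutant and parent with a 95% confidence interval, accounting for experimental day.
4. Compare the interval with the smallest delay you would consider biologically important.

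If the interval excludes that delay, write that the protein is dispensable for cold-shock recovery under your conditions. If it is too wide to tell, add cultures of the same strains.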